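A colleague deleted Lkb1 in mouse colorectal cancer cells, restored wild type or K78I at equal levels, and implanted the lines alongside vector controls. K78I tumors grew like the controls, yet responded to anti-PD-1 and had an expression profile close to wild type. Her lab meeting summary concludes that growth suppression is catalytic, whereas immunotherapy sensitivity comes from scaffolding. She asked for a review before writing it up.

The customary reading treats anything K78I rescues as kinase-independent, but this "kinase-dead" allele reportedly has roughly 10% activity. Failure to slow growth does not prove it inactive, and the restored functions may simply need less catalysis. She should repeat the comparison with equally expressed, inactive D194A, verifying activity through substrate phosphorylation. Rescue by both mutants would support scaffolding, whereas rescue by K78I alone would suggest a low activity requirement. D194A resembles the knockout in gene expression, but the evidence on immunotherapy is indirect, so she should test that response herself.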